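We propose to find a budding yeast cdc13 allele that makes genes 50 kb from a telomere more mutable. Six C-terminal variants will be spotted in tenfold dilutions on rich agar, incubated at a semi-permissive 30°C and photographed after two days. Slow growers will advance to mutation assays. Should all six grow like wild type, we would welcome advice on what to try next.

Review: This screen judges each candidate by the combined performance of its cells. A severe change in a small share makes little impression on such a total. In Fabry mouse kidney, similarly, summing a lipid's treatable and unresponsive forms compresses the differences between therapies. Your normally dividing cells are the unresponsive pool, and will fill the spots whatever befalls the rest. You could discard precisely the alleles you want.

Keep all six, because normal growth does not mean that resection stops near the telomere. At least one such allele leaves a subset of cells with hypermutable single-stranded DNA beyond 70 kb, raising mutation about fourfold at your target distance and not at all by about 90 kb. Screen next for Ddc1 checkpoint foci. In positive strains and wild type, delete native CAN1 and insert it near 50 kb or beyond 90 kb. Grow at least twelve cultures of each at 30°C, select at 23°C, and choose alleles by their excess at the nearer site.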